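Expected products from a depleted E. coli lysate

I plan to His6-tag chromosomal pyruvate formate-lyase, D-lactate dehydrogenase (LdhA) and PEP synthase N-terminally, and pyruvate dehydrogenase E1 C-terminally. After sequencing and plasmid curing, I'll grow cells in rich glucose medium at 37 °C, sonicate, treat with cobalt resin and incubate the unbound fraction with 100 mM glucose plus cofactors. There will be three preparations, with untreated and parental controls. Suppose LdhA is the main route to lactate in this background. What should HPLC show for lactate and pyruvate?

The resin retains the tagged enzymes while glycolysis stays in the unbound fraction. Removing LdhA takes away the main route to lactate, and removing the other three restricts pyruvate's conversion to acetyl-CoA and PEP, although pyruvate formate-lyase contributes little in air anyway.

LdhA also regenerates NAD+, so could its loss stop glycolysis before pyruvate builds up? That would require the extract to have no other outlet for NADH. A crude sonicate retains membrane vesicles whose respiratory chain oxidises NADH, so with ordinary access to air, glucose conversion should continue, though it may be slower or incomplete.

The parental enzymes have no tags and should largely pass through resin treatment, while the untreated tagged lysate still contains all four enzymes. Both controls should therefore keep making lactate and consuming pyruvate.

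HPLC should show substantially less lactate and more pyruvate in the resin-treated tagged preparations than in either control. Some lactate will probably remain, because batch capture is rarely complete and minor routes persist.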